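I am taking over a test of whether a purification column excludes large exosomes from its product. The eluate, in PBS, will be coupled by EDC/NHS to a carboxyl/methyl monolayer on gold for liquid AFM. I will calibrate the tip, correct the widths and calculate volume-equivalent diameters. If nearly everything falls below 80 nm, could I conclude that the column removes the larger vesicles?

Tip broadening is the obvious worry, but the calibration and width correction deal with it.

What bothers me is arguing from absence when a second sorting step precedes the count. Fastening fragile objects down can break some and miss others, and either looks like removal upstream.

Here that step is the monolayer. It probably pulls membranes flat, and it roughly halves exosomes' volume-equivalent diameters relative to coated mica, possibly by rupture or selective capture. A ceiling of 80 nm could therefore appear with a column that removed nothing.

So I could draw no such conclusion, even from volume-corrected sizes. I will move to poly-L-lysine/glutaraldehyde mica, which holds more exosomes at greater heights. I need 30 minutes in 0.01% poly-L-lysine and 30 in 0.2% glutaraldehyde, each followed by rinsing. I will image input as well as eluate, and credit the column only if large vesicles appear in the input alone and electron microscopy agrees.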